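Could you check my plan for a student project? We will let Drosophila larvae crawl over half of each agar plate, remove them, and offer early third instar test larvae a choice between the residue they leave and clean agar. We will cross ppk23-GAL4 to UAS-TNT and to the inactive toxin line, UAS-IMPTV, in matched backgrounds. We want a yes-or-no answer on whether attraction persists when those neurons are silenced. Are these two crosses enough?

Yes, they are enough. An IMPTV control needs company when you want to measure the full strength of normal attraction or the total amount lost. With dilute synthetic pheromones and R58F10-GAL4, for example, IMPTV larvae respond less than non-expressing larvae, and using them as the reference shrinks both figures.

Your cue is natural residue, which is much more concentrated, and you are asking only whether attraction survives. On residue, larvae expressing IMPTV under ppk23-GAL4 remain attracted, while TNT blocks attraction. IMPTV therefore supplies the responding control you need, and your answer does not rest on its exact height.

Test both genotypes on the same days, and alternate which side holds the residue. For each plate, subtract the number of larvae on clean agar from the number on residue and divide by the total. Give each genotype's mean with a confidence interval, and compare the genotypes directly. If the IMPTV larvae prefer residue while the TNT larvae score lower and close to zero, conclude that attraction requires output from these neurons. Go ahead with your two crosses.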